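A cartridge filter rated at 20 micrometres can remove a good share of cells only one micrometre wide, probably by snagging them among its fibres. Anyone collecting plankton downstream gets a diminished catch without seeing why.

Microbiologists lose dye instead. They measure bacterial films by staining them and dissolving the stain in ethanol, but treated films can hold more back, hiding a real increase. Both measurements omit target that stayed behind during collection.

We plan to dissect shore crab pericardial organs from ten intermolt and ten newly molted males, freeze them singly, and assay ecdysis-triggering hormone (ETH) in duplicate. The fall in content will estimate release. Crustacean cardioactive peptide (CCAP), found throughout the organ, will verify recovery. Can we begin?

Here the collecting step is dissection, and the carcass keeps whatever is missed, as the filter and film do. Organs become nearly transparent and very fragile around the molt, so those samples risk losing more, and the shortfall would be credited to release.

ETH happens to be concentrated on the anterior and posterior bars beside the branchiocardiac veins. Losing these can mimic about 95% depletion while barely moving CCAP, which cannot vouch for a distribution it doesn't share.

Retained dye can be extracted again, but torn bars may never be found. Before freezing, therefore, score each organ for both bars, reject incomplete ones on anatomy alone, and report rejections by stage. If completeness can't be verified, give the amounts recovered and no percentage released.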